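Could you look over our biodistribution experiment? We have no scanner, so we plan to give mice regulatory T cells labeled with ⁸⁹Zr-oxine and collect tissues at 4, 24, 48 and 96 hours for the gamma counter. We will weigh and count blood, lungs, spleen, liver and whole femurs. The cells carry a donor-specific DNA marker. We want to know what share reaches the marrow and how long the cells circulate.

A gamma counter records zirconium wherever it is. Metal released by dying cells travels in blood and accumulates in bone, so both of your endpoints could be inflated severalfold. Killed-cell controls can expose this, but to reduce it you must get the loose metal excreted.

1. Treat the mice with deferoxamine at 50 mg/kg intramuscularly, as it is poorly absorbed by mouth. If you ever switch to ⁶⁸Ga, use deferiprone at 26 mg/kg by gavage.
2. Start 30 minutes before the cells and continue three times daily until each animal's collection. This matters most, because release is continuous and bone holds zirconium tightly. Alternate legs and add the injections to your animal approval.
3. Include mice given labeled cells alone at every time point. Their excess over treated mice estimates the removable background. Expect little difference at four hours and a widening gap in bone afterward. Lungs should agree, although spleen may read somewhat lower with treatment.
4. Beforehand, incubate labeled cells in chelator or buffer for 30 minutes and for longer periods, using detergent-lysed cells as a release control. Deferoxamine does not appear to strip live cells, so retention should match.
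5. Give additional mice free ⁸⁹Zr with and without chelator to measure residual background, since clearance is incomplete.
6. Run donor-specific qPCR on blood. Convert it to percent injected dose per gram as 100 × cells per gram ÷ cells injected. The ratio of areas under the radioactivity and qPCR time curves should approach one. High correlation can hide a large error.
7. Flush the femurs and count marrow and bone separately. True homing should survive chelation.

The evidence is limited to a few days in small numbers of mice, with qPCR confirmation only in blood, so pilot tolerability. Reconsider chelation if your mice have impaired kidneys or iron depletion would alter the T cell response. Remaining counts may include engulfed debris and do not prove viability.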